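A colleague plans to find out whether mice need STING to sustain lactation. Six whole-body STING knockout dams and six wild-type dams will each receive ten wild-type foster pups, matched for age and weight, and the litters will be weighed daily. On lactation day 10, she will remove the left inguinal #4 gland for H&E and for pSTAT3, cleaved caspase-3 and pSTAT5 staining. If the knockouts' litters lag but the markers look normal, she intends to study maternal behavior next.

The fostering design is sound, but the dissection would miss the main lesion. In such knockouts, the thoracic #3 glands are involuted by day 10, while #4 keeps normal levels of all three markers. She could dismiss a mammary defect in a dam that has a severe one.

She should remove #3 as well as #4 from all twelve dams, label them separately and fix them overnight in chilled 4% paraformaldehyde. Before immunostaining, sections need 5 minutes of pressure-cooker retrieval in 10 mM sodium citrate, pH 6.0. A gland counts as involuted when lost alveoli coincide with increased pSTAT3 and cleaved caspase-3 and decreased pSTAT5. Genotypes should be compared at each position, counting each dam once.

During nursing, she should log deaths and teat use and replace lost pups. Those records matter because the loss of #3 is likely to hold the pups back, although weak pups might instead bring it about.

Add #3 to the protocol, and move on to behavior only if neither position is involuted and the remaining three pairs look normal.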